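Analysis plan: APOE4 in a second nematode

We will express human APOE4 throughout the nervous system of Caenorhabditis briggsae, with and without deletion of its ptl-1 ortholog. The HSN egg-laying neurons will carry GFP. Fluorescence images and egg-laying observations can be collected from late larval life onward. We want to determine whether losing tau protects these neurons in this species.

The candidate endpoint will be axon path between soma and vulva. In APOE4 C. elegans, bends here resemble guidance errors but accumulate in adults and track internal hatching (bagging), including its partial rescue by ptl-1 deletion. Soma size and brightness are excluded because, in that species, the deletion alone changes them without increasing bagging. Transfer to C. briggsae needs checking, so we will also image L4 and day 1 animals.

Control, deletion-only, APOE4 and combined imaging groups will all be sterilized. On adult day 3, a blinded reader will score about 80–100 strictly side-lying worms per genotype. A single ventral segment or two segments at a right angle will be normal, subject to confirmation in controls. Extra turns near 90°, atypical stretches near 45° and anterior hooks will be abnormal. Fractions will be compared by chi-squared test.

Blebbing, beading and missing processes or cells will form a separate endpoint, with losses confirmed independently of GFP. We will count bagging in fertile siblings and cite either endpoint as functional protection only if it reproduces their four-genotype ranking.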